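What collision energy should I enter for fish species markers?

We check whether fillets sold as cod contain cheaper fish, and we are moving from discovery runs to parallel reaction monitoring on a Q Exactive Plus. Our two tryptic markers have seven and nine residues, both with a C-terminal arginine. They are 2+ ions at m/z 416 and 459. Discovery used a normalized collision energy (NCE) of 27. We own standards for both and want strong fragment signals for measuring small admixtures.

**Best answer:** Try a direct energy of 10 first, even though the software allows nothing lower. Markers of this length, charge and ending commonly perform best at 10-12 on that model.

The tempting calculation is 27 × (m/z ÷ 500) × 0.9, which gives you about 20 and 22. Those values are roughly double what you are likely to need, so trimming them slightly will not be enough. The probable explanation is that a mobile proton makes short peptides fragile, and excess energy shatters their useful fragments.

Work upward from 10, two units per injection, until you are clearly losing signal. Follow around ten major fragments and their sum. A purely downhill trace is a valid outcome, which you should describe as a maximum at the instrument limit.

Then use real fillet digest to choose an uncontaminated quantifier trace, and let its curve set the energy, provided the qualifier ratios remain measurable. Only a small set of peptides supports this advice, so verify the benefit with three injections at your setting and three at NCE 27.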